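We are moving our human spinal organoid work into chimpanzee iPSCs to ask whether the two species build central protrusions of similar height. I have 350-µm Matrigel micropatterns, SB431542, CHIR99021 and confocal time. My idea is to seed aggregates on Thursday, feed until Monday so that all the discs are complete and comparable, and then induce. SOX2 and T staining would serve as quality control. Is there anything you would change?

I would induce earlier. Human colonies that already fill their pattern generally round up into domes, so waiting until Monday could remove the very structure you want to measure. Your quality control would probably miss this, since a dome usually has SOX2 in the middle and T around the outside as well.

Feed on Friday morning and look again after lunch. Begin once most patterns are about half covered or more, while uncovered matrix remains. Replate any filled culture at a lower density. Use 10 µM SB431542 with 3 µM CHIR99021, replaced every day for three days.

This advice rests on largely qualitative observations in human cells, and I cannot promise that it transfers to chimpanzee cells. For each species, therefore, set up about 50%, 70% and 90% coverage alongside a confluent control, measuring coverage as cell area over pattern area. On day three, use vertical confocal sections to separate local protrusions on flat bases from colony-wide domes. Compare frequency and height between species at matched coverage, and treat the stains as a separate result.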